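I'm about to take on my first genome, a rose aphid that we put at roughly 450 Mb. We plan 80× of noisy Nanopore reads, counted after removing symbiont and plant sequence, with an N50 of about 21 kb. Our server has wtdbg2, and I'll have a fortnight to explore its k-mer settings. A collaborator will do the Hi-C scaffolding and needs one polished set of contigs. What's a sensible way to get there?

With aphids everyone first worries that symbiont DNA will eat into the coverage, but your 80× already excludes it.

I'd give more thought to what happens at the end of that fortnight. Exploring settings feels like climbing towards a single best result, with each improvement making the last attempt obsolete. When a setting alters which clues a program can see, though, it may gain in one region and lose in another, and the score reports only the balance.

Switching between ordinary and homopolymer-compressed k-mers can behave like that, probably because different read overlaps come to light. Your second-ranked assembly may contain genes missing from the first and run straight through some of its breaks. Your collaborator would never receive either benefit.

Make sure your trials include `-x ont -p 0 -k 17` and `-x ont -p 19 -k 0`, starting with `-L 15000` and lowering it if coverage gets thin. Use one BUSCO configuration, ask which genes only the weaker run completes, and align the pair to find joins. If it has something to offer, merging can give more complete genes and longer contigs than either run. In quickmerge, make the fuller assembly the query, and set `-ml 10000` and `-l` near the other's N50. Confirm both gains against the unpolished inputs, with size and duplication still sensible, and only then polish and purge haplotigs.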